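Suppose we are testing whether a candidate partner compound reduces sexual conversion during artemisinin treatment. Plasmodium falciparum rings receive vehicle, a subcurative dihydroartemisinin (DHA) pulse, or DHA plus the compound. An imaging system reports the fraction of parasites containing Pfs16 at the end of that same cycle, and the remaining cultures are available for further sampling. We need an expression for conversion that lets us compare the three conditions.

Let c be the fraction becoming gametocytes and m the fraction expressing Pfs16 without developing. Staining measures roughly c + m. Limited evidence suggests that DHA can raise this sum without detectably raising c, so a staining increase alone is unconfirmed.

To isolate c, block multiplication with N-acetylglucosamine after washout on day 0. A day-1 parasitaemia P then yields a day-4 gametocytaemia G ≈ cP, provided that gametocytes survive and develop on time. Hence percentage conversion is 100 × G/P. Measure both quantities in each condition, admitting only unmistakably D-shaped or elongated Giemsa-stained forms to G.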